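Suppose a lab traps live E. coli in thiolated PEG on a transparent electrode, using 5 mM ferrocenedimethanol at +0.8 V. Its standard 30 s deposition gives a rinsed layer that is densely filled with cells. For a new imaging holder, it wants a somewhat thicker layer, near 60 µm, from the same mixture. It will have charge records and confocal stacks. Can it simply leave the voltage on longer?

The answer follows from how current becomes gel.

The electrode oxidizes the ferrocenedimethanol mediator, and the charge, Q = ∫I dt, counts the electrons transferred. Oxidized mediator then drives the crosslinking of PEG thiols, and the growing network holds nearby cells. Extra charge therefore means extra cell-laden gel only when this second stage works well.

With live E. coli at 0.5–2 mM mediator, runs of up to two minutes pass charge yet trap few cells, for reasons still unsettled. A lab in that range should add mediator.

This lab, however, uses 5 mM and already gets a densely filled layer. Its mediator is sufficient, so further oxidation builds further gel, and time is the right control.

Growth slows during a run, so doubling the time need not double the thickness. Expect about 60 µm at 60 s, and seldom more than 100 µm in longer runs. Keep the usual delay after loading, since settling can alter the cell signal, and measure thickness after rinsing. The lab should keep its mixture and extend the deposition to about 60 s.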